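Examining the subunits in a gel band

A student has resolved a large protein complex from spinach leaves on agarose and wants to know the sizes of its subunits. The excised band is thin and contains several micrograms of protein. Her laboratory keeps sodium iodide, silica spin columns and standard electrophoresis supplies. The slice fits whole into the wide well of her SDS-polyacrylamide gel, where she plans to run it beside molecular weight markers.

Most people would soak the slice in SDS sample buffer, seat it in the well and run the gel, and here that is the right choice.

Extra care is needed when a protein must first be recovered in solution by melting agarose in iodide and binding it to silica. Under those conditions it often binds but elutes poorly, perhaps because heating promotes oxidative crosslinks. The remedy is about 1% fresh thiol reductant before melting, since adding it at elution alone is insufficient. This student's slice goes whole into the second gel. The electric field carries the protein directly from agarose into polyacrylamide, so there is no column on which it could be stranded.

She should equilibrate the slice in ordinary reducing SDS sample buffer for about 15 to 30 minutes, place it against the bottom of the well without trapping bubbles, and run and stain as usual. Plotting the logarithm of marker mass against migration distance then gives a calibration from which she can estimate the size of each subunit.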